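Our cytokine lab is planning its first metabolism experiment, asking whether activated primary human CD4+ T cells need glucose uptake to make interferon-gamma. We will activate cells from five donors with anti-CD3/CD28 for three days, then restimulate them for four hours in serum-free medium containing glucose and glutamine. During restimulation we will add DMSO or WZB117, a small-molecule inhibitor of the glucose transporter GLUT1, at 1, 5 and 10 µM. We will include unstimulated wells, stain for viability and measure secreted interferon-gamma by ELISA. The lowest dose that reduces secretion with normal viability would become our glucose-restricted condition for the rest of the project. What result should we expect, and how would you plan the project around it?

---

My first expectation is less interferon-gamma with rising dose, since activated T cells are highly glycolytic and glucose supports their effector function. But the plan treats reduced secretion in living cells as proof of glucose restriction, and nobody is measuring uptake.

Could WZB117 leave uptake largely intact? Activated human T cells also express GLUT3, although the drug isn't strictly GLUT1-selective, and abundant medium glucose may compete with it. Glutamine and glycogen could also carry cells through four hours. So a flat result wouldn't show that glucose is dispensable.

Could secretion fall for another reason? Death is covered by the stain, solvent by DMSO, and four hours is too short for proliferation to matter much. The compound itself bothers me more. From what I know of its structure, it is a lipophilic phenolic ester, and serum-free medium may offer little protein to bind it. A modest nominal dose could then load membranes and disturb mitochondria, calcium entry or receptor signaling. Restimulation depends on those processes, and cells with impaired signaling would still exclude a viability dye. Unstimulated wells wouldn't expose this, since they make almost no cytokine anyway.

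I can't claim that mechanism is established here. However, choosing the lowest dose that lowers interferon-gamma selects for whichever suppressive activity appears first, and builds the desired answer into every later experiment. Even showing reduced uptake at that dose wouldn't prove it caused the suppression.

Removing glucose gives me a way to discriminate. Blocking its transport shouldn't suppress more than its complete absence, or have much further effect when there is none to import. I expect withdrawal to leave appreciable secretion over four hours with glutamine present, so additional suppression should be visible.

I think a drug-induced drop is more likely than not, but I have little confidence that it would reflect glucose. I'd run the first experiment's dose series in matched medium with and without glucose, reading further suppression without glucose as off-target activity. The project's restricted condition will be defined by lowering medium glucose itself.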